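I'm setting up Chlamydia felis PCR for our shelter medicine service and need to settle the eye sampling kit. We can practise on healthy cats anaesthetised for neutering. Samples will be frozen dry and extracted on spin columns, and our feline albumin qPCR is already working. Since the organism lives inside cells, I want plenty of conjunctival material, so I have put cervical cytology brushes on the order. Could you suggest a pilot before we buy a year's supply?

Add small flocked swabs to the order and make them your default. On healthy feline conjunctiva, expect roughly five times more host DNA than from a cervical brush, even under anaesthesia. Stiff bristles help detach cells, but a device must also reach the mucosa, hold the cells and release them during extraction. The swab probably does these jobs better, although that explanation is untested.

Use both devices on each cat, randomising which eye gets which. For 80% power, you need about 8 × (SD/difference)² + 2 cats. Assuming an SD of two cycles for the paired differences, detecting one cycle takes 34. Recruit spares so you can exclude infected cats and those with inflamed eyes.

Follow your planned extraction and run albumin in duplicate with a standard curve. Calculate each cat's mean brush Ct minus mean swab Ct, check normality and apply a paired t-test. The swab-to-brush yield ratio is (1 + E)^(mean difference), where E is 1 for perfect doubling.

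The evidence covers few devices and workflows, so the pilot matters. Claiming better Chlamydia detection would require infected cats.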